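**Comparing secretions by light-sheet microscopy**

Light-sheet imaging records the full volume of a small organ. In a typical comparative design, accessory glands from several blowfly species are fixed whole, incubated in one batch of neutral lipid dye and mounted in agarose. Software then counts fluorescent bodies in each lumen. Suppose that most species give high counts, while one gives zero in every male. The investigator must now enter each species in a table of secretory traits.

Luminal fluorescence requires dye to cross the gland wall, which may exclude it in one species despite admitting it in relatives. Neither optical sectioning nor additional males can remove that barrier, so enter the zero as unknown.

Puncture more fixed glands, including some from a positive species, and restain. Image near the opening, checking that secretion remains. Stained structures establish presence. Enter absence only if the control stains, exposed contents stay negative with both the lipid dye and a chemically different one, such as LysoTracker Deep Red, and differential interference contrast shows no comparable bodies.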